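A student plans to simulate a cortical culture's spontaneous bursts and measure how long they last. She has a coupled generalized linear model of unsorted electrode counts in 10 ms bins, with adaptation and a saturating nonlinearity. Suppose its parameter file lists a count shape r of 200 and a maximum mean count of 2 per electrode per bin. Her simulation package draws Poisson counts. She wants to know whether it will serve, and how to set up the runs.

Simulated spike counts arise in a loop. The model turns recent spikes into a mean count λ, draws an actual count around that mean, and uses the result to calculate later means. The scatter of the draws therefore becomes part of the network's dynamics.

**Question 1. When does Poisson sampling change the bursts of such a model?**

It does so when it removes substantial noise that the fitted model includes. Negative-binomial counts with shape r have variance λ + λ²/r, while Poisson counts have variance λ. In a saturating model of a bursting cortical culture with r around 0.2, λ exceeds r during bursts, and the extra noise cuts them short. Running those parameters with Poisson draws produces frequent, prolonged bursts, and a Poisson refit produces very few. Such a model should be fitted and simulated with negative-binomial counts.

**Question 2. How much noise would this student lose?**

She would lose almost none. Dividing one variance by the other gives 1 + λ/r, which is greatest at the highest λ the model can reach. Her nonlinearity caps λ at 2, and r is 200, so the ratio never exceeds 1.01. Even at peak activity, the variance is at most 2.02 against Poisson's 2. Because λ stays far below r throughout, Poisson sampling is a close approximation.

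**Question 3. What steps should she follow?**

She should load the parameters without refitting, and preserve the 10 ms bins, the adaptation and the saturating nonlinearity that enforces the cap. Next she should run the model freely on its own spikes over several seeds. She should then detect bursts by one rule in both simulation and recording, and compare their durations. Finally, she should store r and the sampler details with the parameters. Her Poisson package suits this model, and she should use it.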